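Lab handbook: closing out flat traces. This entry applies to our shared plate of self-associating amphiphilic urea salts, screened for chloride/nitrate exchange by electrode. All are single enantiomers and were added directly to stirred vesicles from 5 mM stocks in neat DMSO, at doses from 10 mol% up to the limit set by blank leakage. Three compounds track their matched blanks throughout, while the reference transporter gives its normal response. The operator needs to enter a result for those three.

Flat traces arise when a compound releases no more chloride than its solvent does. With self-associating amphiphiles, delivery from plain water can produce such a trace even for a compound that works from DMSO, which is why aqueous negatives need repeating. These three were already delivered from neat DMSO, so record them in the normal way.

1. Confirm that detergent released chloride at the end of each run, because this shows that the vesicles were loaded and the electrode was responding.

2. Subtract the blank of matching volume, so that solvent leakage is not credited to the compound.

3. Enter "no significant transport" with the highest dose tested, since the conclusion covers only this assay and this range.

4. Leave the potency field empty, because a Hill fit to baseline noise has no meaning.

5. Note "5 mM in DMSO" and the vesicle batch, so that others can reproduce the conditions.

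6. Close the entries and move on. The dose range is covered and the reference behaved, so no repeat from another solvent is required.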